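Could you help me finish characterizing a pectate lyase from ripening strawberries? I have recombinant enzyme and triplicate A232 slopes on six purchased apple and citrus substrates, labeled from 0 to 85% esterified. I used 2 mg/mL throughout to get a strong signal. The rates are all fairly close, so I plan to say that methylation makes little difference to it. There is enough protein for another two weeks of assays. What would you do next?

A lyase's rate on purchased pectin can reflect chain length and concentration as well as methylation. Length is sometimes the strongest predictor, and methylation often alters Km far more than Vmax, so your similar rates could conceal a real preference.

In the first week, characterize the substrates. Obtain number-average molecular weights by size-exclusion chromatography against pullulan, looking for fragmented material. Short chains could be boosting an otherwise poor substrate, although that does not happen with every lyase. Determine methylation yourself as 100 × moles of methanol after saponification / moles of galacturonic acid. Six products are too few for regression, so select three with comparably long chains, near 0, 55 and 80% methylation, buying replacements if necessary.

In the second week, measure their initial rates across 0.01 to 2 mg/mL at pH 8 with 1 mM calcium. Fit v = Vmax·S/(Km + S). Your original loading may have nearly saturated the enzyme, and differences would then emerge in Km and Vmax/Km. For any curve that stays straight, give only its slope. Call the enzyme insensitive to methylation only if the size-matched curves also agree in dilute substrate.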